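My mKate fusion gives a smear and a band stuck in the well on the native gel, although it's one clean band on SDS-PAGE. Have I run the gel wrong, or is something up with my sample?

It's more likely the sample. A smear plus material in the well usually means aggregates or mixed oligomers, which SDS and boiling pull apart into one clean band. mKate can self-associate at high concentration, and a sticky fusion partner amplifies that.

The other main possibility is charge. If your fusion's pI is near or above the gel's pH, roughly 8.3 to 9 for Tris-glycine, it will barely enter, so calculate that first. Overloading or high salt can also cause smearing.

To tell them apart, spin an aliquot at 20,000 g for 15 minutes. Run 1 to 2 µg from before and after the spin, a lane with 5 mM fresh DTT, and BSA as a control. Keep the gel cold and salt below about 100 mM, and image the fluorescence before staining.

If BSA smears too, remake the gel and buffer. If DTT helps, you have disulfide-linked material, so keep reductant in your buffers. A pink pellet or less material in the well after spinning means aggregates. In that case, purify by gel filtration, store the protein more dilute with about 300 mM salt and 5 to 10% glycerol, and avoid refreezing.

If nothing changes, gel filtration will settle it, since a single peak at a sensible size means the gel was misleading. Blue native PAGE gets around a high pI. If you sonicated the fusion out of E. coli, you may have dispersed fluorescent aggregates too finely to pellet. That doesn't always happen, so check whether it also extracts with mild detergent (B-PER) without sonication, alongside a soluble control like mEGFP.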